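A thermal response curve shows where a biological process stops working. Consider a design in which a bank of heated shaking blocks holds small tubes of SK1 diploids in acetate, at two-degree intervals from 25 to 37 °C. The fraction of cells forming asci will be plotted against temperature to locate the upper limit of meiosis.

Such a curve can place the limit too low. At 37 °C, SK1 barely sporulates in small agitated liquid cultures, yet most cells succeed on plates. Instead, grow cells overnight in YPD at 30 °C, resuspend them in water, and spread three plates per temperature (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). After ten days, count at least 200 cells twice and divide asci by all cells scored, asci included. Build the entire curve from plates, including its cooler points, so that only temperature varies.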